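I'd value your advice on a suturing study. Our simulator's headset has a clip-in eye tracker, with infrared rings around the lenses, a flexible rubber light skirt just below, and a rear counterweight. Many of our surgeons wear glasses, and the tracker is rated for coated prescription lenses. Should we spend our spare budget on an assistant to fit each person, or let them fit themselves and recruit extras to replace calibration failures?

Coatings are what people usually fear, but your tracker is specified to cope with them.

I'd look instead at having loose material so close to the emitters. Where a rigid item slides past a yielding one, it can carry it along and leave it blocking the illumination, without the wearer being able to tell. The resulting losses fall on whoever has that item, so replacing them changes the sample.

Your surgeons' frames could lift the skirt over the rings. Extra recruits would restore your numbers while thinning out glasses wearers, who may include many of your senior people.

I would hire the assistant. On the Vive Pro Eye, glasses can push similar flaps over the illuminators, sometimes leaving the view intact, and this is a probable cause of failed calibration. Folding them down and prewarming against fog generally lets wearers calibrate. Your model may differ, so first have a few colleagues put it on over glasses and see where the skirt ends up. If it reaches the rings, have the assistant hold it down at each fitting, confirm that the warmed lenses stay clear, and refit before excluding anybody. Validate each eye too, as glasses are likely to leave larger and more variable errors even after a good fit.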